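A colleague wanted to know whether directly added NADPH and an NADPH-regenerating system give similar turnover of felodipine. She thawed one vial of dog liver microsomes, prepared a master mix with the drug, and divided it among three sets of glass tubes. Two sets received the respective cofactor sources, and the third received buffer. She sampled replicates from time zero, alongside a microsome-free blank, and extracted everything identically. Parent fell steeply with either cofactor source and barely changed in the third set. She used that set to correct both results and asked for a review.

A hasty result would count background loss as metabolism if its control came from a different microsome preparation. With hydrophobic drugs, that background can differ by tens of percentage points between preparations, even in glass at matched protein, and can supply all the apparent turnover. Here, however, all three sets came from one vial and one master mix. Her control belongs to the very preparation used in both reactions, and her subtraction is correct.

She can finish the analysis in the ordinary way.

First, she should compare the time-zero measurements with the amount of felodipine added, and state the measured concentration beside the nominal one. The microsome-free blank describes loss in the absence of membranes, while the microsomes given buffer remain the baseline for subtraction.

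Second, for each cofactor source and sampling time, she should calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. The same control value enters both calculations at a given time.

Third, she should set each difference against the replicate scatter. A very early point may be unresolved, but a steep decline beside a nearly flat, reproducible control makes parent depletion a suitable readout. Metabolite formation would need to take over only if background loss or scatter rivaled the decline.

Fourth, she should compare rates over the early interval in which the logarithm of the control-corrected parent concentration falls linearly with time. Late samples can make two reactions look alike simply because both have used up most of the drug.

Finally, she should report both rates with their uncertainty, describe them as NADPH-dependent depletion, and mention the common master mix in her methods. The data she already has are suitable for her question, and the calculation is approved without further incubations.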